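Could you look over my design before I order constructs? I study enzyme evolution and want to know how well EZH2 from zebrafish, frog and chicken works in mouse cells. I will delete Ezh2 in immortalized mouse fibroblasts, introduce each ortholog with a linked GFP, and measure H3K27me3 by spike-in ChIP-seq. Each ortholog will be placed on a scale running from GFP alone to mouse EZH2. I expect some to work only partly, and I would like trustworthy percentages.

Order one more construct, a catalytically dead mouse EZH2, and make it the bottom of your scale. Find the equivalent of human Y731F by aligning your isoforms.

Deleting EZH2 can raise EZH1 protein, while adding back either working or inactive EZH2 lowers it. GFP-only cells may thus keep methylation that your ortholog lines have lost, and subtracting it would shortchange the weakest orthologs most.

Run all arms in parallel and sort for equal, near-endogenous expression. Verify by blotting and co-immunoprecipitation that each protein, including the dead one, accumulates and joins mouse PRC2. Mouse wild type should restore the signal of undeleted controls. Using normalized signal over fixed regions, score each replicate as 100 × (ortholog − dead)/(mouse wild type − dead).

An ortholog that assembles poorly may leave EZH1 high, so compare it with GFP alone and do not call its signal catalysis.

The EZH1 explanation rests on correlation in a human leukemia line and may not carry over to fibroblasts. Blot EZH1 throughout and score GFP alone too. If it lands at zero, either baseline works.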